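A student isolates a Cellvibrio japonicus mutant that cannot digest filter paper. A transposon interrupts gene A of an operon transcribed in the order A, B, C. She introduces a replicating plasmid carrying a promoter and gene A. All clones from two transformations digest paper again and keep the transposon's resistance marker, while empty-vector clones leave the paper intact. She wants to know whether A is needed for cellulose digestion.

**Question 1. Why do her controls leave the answer open?**

The transposon may silence B and C. A crossover between plasmid and chromosome, downstream of the insertion, could restore their expression while retaining the marker. An empty vector lacks the shared sequence, and the same event can recur in every clone. Thus B and C could account for none, some or all of the rescue. This mechanism is inferred from sparse evidence, and its general frequency is unknown.

**Question 2. What should she measure?**

She should measure B and C by immunoblot or RT-qPCR in the very cultures assayed for digestion, including wild type, mutant, empty-vector and complemented strains. She should also test complemented clones for integration by vector-to-chromosome PCR, and for repair with chromosomal primers outside the cloned region.

**Question 3. How should she interpret the outcome?**

If digestion recovers while B and C remain silent, supplying A suffices. If they reappear, A may still matter, but rescue has not singled it out. She could then supply only B and C to the mutant, verify their expression and retest digestion.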